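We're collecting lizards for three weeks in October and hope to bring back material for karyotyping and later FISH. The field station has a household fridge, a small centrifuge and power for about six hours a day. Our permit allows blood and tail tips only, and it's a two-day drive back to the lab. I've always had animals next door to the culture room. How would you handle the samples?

I'd bring back live material and culture it at home, with tail tips as the main source, since fibroblasts give you a renewable supply of metaphases. Storage time is the main risk, so sample priority animals in the last few days. Up to a week including the drive is a reasonable target, while three weeks is a gamble.

Wipe the tail with 70% ethanol, cut with sterile instruments and rinse in antibiotic saline. Put each tip whole into DMEM with 10% serum, 200 U/ml penicillin, 200 µg/ml streptomycin and 2.5 µg/ml amphotericin B. Hold at roughly 4 to 10°C, changing the medium every few days. Back home, mince and grow explants at 28 to 30°C.

As a backup, take heparinised blood just before leaving, carry it cool and start mitogen-stimulated cultures on arrival. For early catches, send a batch back if possible. Otherwise, a battery-powered incubator would let you culture blood on site, harvest with colcemid and 0.075 M KCl, and fix in fresh 3:1 methanol and acetic acid. Fixed suspensions travel well and suit FISH, but rehearse first because mitogen responses vary between species.

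Fill the fridge with water bottles to buffer the outages, and keep tubes away from the freezer plate and ice packs. Before October, test a tail tip through a mock storage period.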